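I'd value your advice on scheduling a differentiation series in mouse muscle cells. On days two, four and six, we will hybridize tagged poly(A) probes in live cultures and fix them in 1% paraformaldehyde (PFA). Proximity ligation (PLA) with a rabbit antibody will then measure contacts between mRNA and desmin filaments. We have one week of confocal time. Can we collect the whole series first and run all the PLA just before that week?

That timetable makes an irreversible preparation choice for every sample before you have seen the final readout. When a signal depends on two partners, a treatment borrowed from work on one of them can reduce it, even though each still stains normally. You would have no material left to prepare differently.

For vimentin, a relative of desmin, PFA gives less PLA signal with live-hybridized probes than methanol followed by acetone, while probe signal and immunofluorescence stay similar. Crosslinking may hide epitopes or hamper the reaction, but this is untested. For your desmin antibody it is therefore only a suspicion. If it holds, counts will run low, and a sparse early association could pass for none.

Put a pilot ahead of the series. Since the probes bind before fixation, you can select whichever fixative suits desmin. Treat one set of coverslips with methanol for 10 minutes and acetone for 2, conventionally at −20 °C. Treat another with 1% PFA for 10 minutes and 0.2% Triton X-100 for 5. Image about 30 cells each and repeat the experiment. Under both conditions, untagged probes and a treatment verified to disassemble desmin should leave very few puncta. Check that probe volume and filament structure survive, then commit the series to the fixative with the higher specific PLA signal, whichever gives the prettier stain.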